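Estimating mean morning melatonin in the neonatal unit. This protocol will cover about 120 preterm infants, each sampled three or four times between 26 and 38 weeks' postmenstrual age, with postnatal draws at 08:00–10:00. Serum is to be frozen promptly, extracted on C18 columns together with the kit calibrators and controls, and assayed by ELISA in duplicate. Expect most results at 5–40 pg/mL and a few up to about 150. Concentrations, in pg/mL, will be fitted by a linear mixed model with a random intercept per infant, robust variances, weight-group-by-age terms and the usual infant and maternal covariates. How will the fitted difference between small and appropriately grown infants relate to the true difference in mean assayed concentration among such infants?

Let's start with the long right tail. Linear mixed models are built around normal errors, which we won't have, but estimating a mean difference doesn't require them. Robust variances handle the skew and unequal spread reasonably well with 120 infants. How much can one high value do? If we have roughly 100 samples from small infants, a reading of 150 instead of 20 moves their mean by about 1.3 pg/mL, and somewhat more at sparsely sampled ages. That costs precision, but such readings belong in the true mean. Taking logs would switch our question to geometric means.

Next we have a kit presumably developed for adult serum, relying on similar recovery from samples and calibrators. Preterm serum can carry more bilirubin and infused lipid. C18 extraction reduces matrix interference, and our target is the assayed concentration anyway, so any remaining assay bias wouldn't separate the estimate from that target.

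So we expect the fitted difference to be approximately unbiased for the true difference in arithmetic mean assayed concentration, in pg/mL, at the same age and covariate values. Because we included group-by-age terms, we should report it at stated ages or averaged over them, with robust confidence intervals.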